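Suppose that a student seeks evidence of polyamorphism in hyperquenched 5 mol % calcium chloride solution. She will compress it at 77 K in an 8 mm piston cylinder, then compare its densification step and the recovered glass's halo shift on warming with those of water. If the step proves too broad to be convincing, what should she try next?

Both measurements mainly establish that density is gained and later lost. Such a cycle can occur between two phases, but also within one glass that packs down under load and recovers when warm. A cleaner compression curve would leave that ambiguity intact.

In LiCl solution, a broadened step, a water-like halo shift and an exotherm near 140 K can all accompany apparent relaxation. The probable reason is that the solute-dominated glass becomes mobile where water happens to transform. Calcium chloride might do likewise, so falling back on the halo could yield a false positive. Since laboratories obtain mixed results even for LiCl, the possibility must be checked directly.

Her next experiment should determine whether there are two glass transitions or one. She pressure-anneals a series spanning pure water to a concentrated solution, and heats each glass just beyond its first exotherm, avoiding crystallization. She then anneals it, initially trying 128 K for 30 minutes, cools it and rescans. A separate, lower transition in the dense state supports polyamorphism, whereas a single large transition common to both states and the concentrated solution supports relaxation. The second scan is insufficient alone. Finally, she records diffraction about every 2 K through the expansion, and assigns a mechanism only where it agrees with the calorimetry.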